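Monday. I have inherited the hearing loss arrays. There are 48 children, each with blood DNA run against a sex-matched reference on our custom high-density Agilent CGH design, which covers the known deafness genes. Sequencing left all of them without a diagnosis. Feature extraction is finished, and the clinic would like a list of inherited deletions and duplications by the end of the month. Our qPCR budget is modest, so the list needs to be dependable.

The natural first move is to turn ADM-2 up from 6 to 8 for a shorter list. But what would survive? The score goes roughly as mean shift times the square root of probe number, over noise. A real exon deletion on three probes may scrape past 6 while a long, low ripple passes 8. I could lose half the real findings and end up with a list scarcely more trustworthy.

Probe height should separate them better. I'll stay at 6, with centralization and GC correction on and Fuzzy Zero off, accepting two or more probes with an absolute mean log2 ratio above 0.3. Then comes the decisive check: at least a third of the probes, and two in any three-probe call, must reach +0.5 or −0.8. That assumes non-mosaic changes.

A colleague and I will each read every profile, uncalled genes included, before ordering qPCR. The cutoffs have had little independent testing, so I'll first try them on our small confirmed variants and loosen them if those look compressed.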